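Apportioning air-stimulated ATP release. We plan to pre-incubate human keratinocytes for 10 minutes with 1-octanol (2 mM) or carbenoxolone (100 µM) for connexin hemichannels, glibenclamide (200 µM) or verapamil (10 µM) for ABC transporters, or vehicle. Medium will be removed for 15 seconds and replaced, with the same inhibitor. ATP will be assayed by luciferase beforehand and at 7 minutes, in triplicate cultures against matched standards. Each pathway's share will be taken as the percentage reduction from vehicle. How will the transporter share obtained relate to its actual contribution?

For a percentage reduction to equal a pathway's share, each drug has to block that pathway while sparing the others. Glibenclamide worries me most. At 200 µM it is far above the concentrations that act selectively on sulfonylurea receptors, and it can inhibit other ATP-permeable routes, including hemichannels and volume-regulated anion channels. Verapamil at 10 µM blocks calcium channels and could also reduce hemichannel-mediated release, though I am less sure how strongly.

How much would that matter? Hemichannels are a likely major route for a rapid burst from stressed keratinocytes, whereas direct ATP export by ABC transporters is doubtful. As a rough illustration, if hemichannels carried 80% of release and glibenclamide blocked a third of that, I would assign about 27% to transporters even if they carried none. That much cross-inhibition is plausible at this dose. Incomplete transporter blockade would push the other way, but can hide little if the true contribution is small.

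The drugs could also inhibit luciferase, but standards containing each inhibitor correct for that. They cannot reveal which cellular target was blocked.

I therefore expect the transporter share to overstate the actual contribution, possibly accounting for nearly all of the apparent effect, and the two pathways' shares may sum to more than 100%. I would report it only as drug-sensitive release. To apportion it, I would test whether these drugs reduce air-stimulated hemichannel dye uptake, check whether they still lower ATP after connexin knockdown, and knock down the candidate transporters directly.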